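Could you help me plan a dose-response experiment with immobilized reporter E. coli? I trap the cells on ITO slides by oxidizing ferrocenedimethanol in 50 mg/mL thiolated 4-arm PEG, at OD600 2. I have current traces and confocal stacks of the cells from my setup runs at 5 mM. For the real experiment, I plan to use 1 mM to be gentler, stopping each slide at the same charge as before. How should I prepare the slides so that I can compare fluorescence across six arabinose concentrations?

Your comparison needs similar numbers of trapped cells on every slide, and at 1 mM you may have hardly any gel to hold them. Below about 2 mM mediator, charge accumulates with little gel growth, even at your modest cell density. The cells probably reduce the oxidized mediator, which returns to the electrode and carries current without crosslinking PEG. Extra time helps only when oxidant arrives faster than it is diverted.

1. Settle the concentration first, with your reporter cells present. Start at 5 mM and +0.8 V. Raising the voltage is unlikely to compensate for less mediator.
2. Label about 0.1% of the PEG with a fluorophore distinct from your reporter, and take confocal stacks after rinsing. Your existing cell images cannot reveal empty gel.
3. If you still want less mediator, test 0.5, 1, 2 and 5 mM for 10–120 s. Keep the delay between loading and deposition fixed, because settling can multiply cell counts without changing thickness.
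4. Integrate each trace to get Q = ∫I dt. Plot thickness and trapped cell number against Q separately for each concentration.
5. Compare runs of equal charge, noting mean current density, Q/(area × time). Wherever charge rises but thickness stays flat, add mediator. Gelation with cell-sized inert beads under those conditions would point to interference by cells.
6. Choose a concentration safely above the threshold, and only then adjust time. At 5 mM, expect roughly 60 µm after 60 s, growing with about the square root of time and rarely exceeding 100 µm.
7. Make all the slides this way, rinse them, and confirm comparable cell counts before adding arabinose.

The 2 mM figure is itself marginal and rests on one E. coli formulation deposited for up to two minutes. Much longer runs are untested, and diversion by cells is inferred, so let your own plots decide.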